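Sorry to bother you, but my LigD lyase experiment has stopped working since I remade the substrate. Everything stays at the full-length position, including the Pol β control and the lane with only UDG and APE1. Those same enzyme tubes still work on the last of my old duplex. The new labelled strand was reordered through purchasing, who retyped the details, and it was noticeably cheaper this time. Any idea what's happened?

My bet is that the new strand has T where the deoxyuridine should be. That is easily lost in retyping, and dropping the modification would explain the price. Without uracil, UDG makes no abasic site, APE1 has nothing to cut, and neither LigD nor Pol β gets a dRP to remove. Your old duplex shows that the enzymes are fine.

Compare the supplier's specification sheet with the old one, looking for the internal dU and its charge on the invoice. A T in its place makes the oligo 14 Da heavier. If it's missing, reorder by pasting in the original entry with the supplier's own deoxyuridine code, and send purchasing a quote or saved basket so that nothing needs retyping.

If the sheet does show dU, treat the new labelled strand alone with UDG, then heat it in 0.1 M NaOH at 90°C for ten minutes, with a little old substrate as the positive control. No cleavage means there is no usable uracil, and you should ask for a replacement. Cleavage points to failed annealing, since APE1 cuts single strands poorly. In that case, check that the two sequences really are complementary, reanneal with a 1.5-fold excess of the unlabelled strand in 50 to 100 mM NaCl, cooling slowly from 90°C, and confirm the duplex on a native gel.

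Save some of the old duplex to test the replacement against.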